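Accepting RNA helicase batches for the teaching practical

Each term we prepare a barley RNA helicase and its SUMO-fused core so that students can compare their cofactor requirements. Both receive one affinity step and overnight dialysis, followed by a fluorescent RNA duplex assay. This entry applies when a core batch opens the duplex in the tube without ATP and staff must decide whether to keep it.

Helicase cores may retain cellular nucleotide that full-length proteins lose, so discarding the batch as RNase-contaminated is premature. Evidence is limited and comes from DNA enzymes, so test directly.

1. Compare both proteins' A260/A280, because values approaching 1 instead of 0.6 suggest nucleotide or RNA.
2. Keep changing the dialysis buffer until readings stabilize around 0.6, because one night may be insufficient.
3. Retest treated and untreated protein at equal concentrations, with and without ATP. Newly acquired ATP dependence supports carryover.
4. Pursue RNase or passive melting if ATP remains unnecessary, since depletion makes these likelier.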